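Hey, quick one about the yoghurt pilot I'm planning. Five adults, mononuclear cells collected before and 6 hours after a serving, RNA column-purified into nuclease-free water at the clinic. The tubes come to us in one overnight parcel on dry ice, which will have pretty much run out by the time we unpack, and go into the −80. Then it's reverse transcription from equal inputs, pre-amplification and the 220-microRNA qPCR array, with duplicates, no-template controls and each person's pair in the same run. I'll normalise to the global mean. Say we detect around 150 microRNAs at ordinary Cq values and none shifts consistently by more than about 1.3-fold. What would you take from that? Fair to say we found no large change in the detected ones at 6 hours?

Yes, that reads as no large, consistent change. I did wonder about the dry ice running out, but to hide a real shift the RNA would need to degrade substantially. Column-purified RNA in nuclease-free water tolerates a few hours thawed and cool, and microRNAs are short enough to survive even moderate fragmentation. Both time points share the parcel, and detecting around 150 at ordinary Cq values argues against meaningful loss, so the shipping doesn't worry me.

I'd write: "In five adults, none of the roughly 150 detected mononuclear-cell microRNAs changed consistently by more than about 1.3-fold six hours after one serving." That's a fair result for your pilot.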